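Acidification assays are meant to estimate how fast cells can make ATP from sugar. Yet cells drugged to maximize glycolysis appear to release acid even without sugar, probably through measurement error or an unidentified source. Crediting it all to glycolysis can exaggerate their capacity.

Similarly, the S9.6 antibody is used to measure DNA:RNA hybrids in bacterial DNA, but also binds double-stranded RNA that survives purification, so its signal overstates the hybrids. Each method names a total after just one contributor.

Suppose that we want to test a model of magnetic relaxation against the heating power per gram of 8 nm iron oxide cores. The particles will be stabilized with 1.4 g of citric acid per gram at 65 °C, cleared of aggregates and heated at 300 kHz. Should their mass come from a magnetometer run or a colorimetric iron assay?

The colorimetric route also assigns a total to one component, and so overstates it whenever other forms respond. Warm citric acid etches iron oxide into dissolved complexes and fragments below about 3 nm. Like the stray RNA, these register in the assay, but they barely heat. They often hold half the iron, so a correct model could seem to predict twice too much heat.

Choose the magnetometer. Freeze a known volume V of the final fluid at 250 K and sweep to 5 T. Subtract the water and holder background, then extrapolate the linear high-field region to zero field for the spontaneous moment, m₀. The magnetic oxide concentration is m₀/(σV), with specific magnetization σ about 50 A·m²/kg for these cores. Divide heating power by this concentration times the heated volume, keeping total iron as a cross-check.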